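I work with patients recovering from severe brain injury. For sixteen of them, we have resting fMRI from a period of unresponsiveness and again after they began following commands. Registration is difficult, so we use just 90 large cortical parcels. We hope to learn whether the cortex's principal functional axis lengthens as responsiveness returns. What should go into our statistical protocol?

Prespecify two kernels and three widely spaced densities, with one combination named as primary. I suggest cosine and normalized angle, each retaining 10%, 50% and 90% of every connectivity row, with cosine at 10% as the lead analysis. A single alpha of 0.5 will do, since that parameter tends to change little.

The familiar choice of normalized angle at 10% may conceal a change between states. It describes each of your parcels by only nine connections and flattens the similarities between them, although this explanation has not been tested.

For every combination, compute the diffusion embedding and record the distance between the first gradient's extreme values. Check graph connectivity beforehand, because a fragmented affinity graph can masquerade as a greatly lengthened axis. Should that occur, move the whole cohort to a higher density.

Pair visits only within a combination, and present all six standardized effects without promoting the smallest p-value. These recommendations derive from scant animal evidence and may not transfer to injured human brains, so look for expansion in the same direction throughout.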